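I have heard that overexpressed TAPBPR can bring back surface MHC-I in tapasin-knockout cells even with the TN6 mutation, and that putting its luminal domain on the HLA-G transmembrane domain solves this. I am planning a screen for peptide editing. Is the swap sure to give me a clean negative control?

For overexpressed human TAPBPR and HLA-A\*02:01 in tapasin-knockout Expi293F cells, yes. Intracellular TN6 rescues despite its disrupted binding to folded MHC-I, so that format cannot demonstrate editing. With the HLA-G fusion, wild type rescues and TN6 does not.

Elsewhere it is not guaranteed. Even the wild-type fusion fails to rescue HLA-A\*01:01. After changing cells, allotype, anchor or expression level, rely on purified-protein exchange until an active fusion rescues and equally expressed TN6 does not.

In the established system, go ahead with the fusion and confirm hits by peptide exchange with purified protein.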